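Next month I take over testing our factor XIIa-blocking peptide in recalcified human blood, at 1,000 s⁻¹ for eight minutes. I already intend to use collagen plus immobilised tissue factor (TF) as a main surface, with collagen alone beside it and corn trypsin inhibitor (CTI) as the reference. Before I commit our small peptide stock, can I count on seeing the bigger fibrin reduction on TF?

No, I can't count on it. In this kind of assay, CTI removes more fibrin in absolute terms with TF than on bare collagen, which hardly clots. But labs get differing results, and my peptide may behave differently from CTI. I will first collect about three donors' blood with and without 40 µg/mL CTI and run both surfaces in duplicate, looking for an extra drop on TF beyond duplicate scatter. Unless that contradicts my plan, the peptide goes onto collagen/TF, added at collection like CTI.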